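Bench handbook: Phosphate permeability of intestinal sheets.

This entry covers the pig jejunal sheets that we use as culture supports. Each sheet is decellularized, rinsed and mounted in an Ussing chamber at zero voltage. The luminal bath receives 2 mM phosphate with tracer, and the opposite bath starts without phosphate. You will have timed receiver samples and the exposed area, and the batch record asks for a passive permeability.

1. Confirm the preparation. Living epithelium needs a reversed-gradient measurement, because even saturated, sparse carriers can supply much of the flux at 2 mM. These sheets are decellularized, so one direction suffices.

2. Plot cumulative phosphate transferred against time, correcting for withdrawn samples so that transfer is not undercounted.

3. Divide the steady slope by area to obtain flux J. Use points taken while the receiver remains dilute, since buildup weakens the gradient.

4. Record P = J/C, where C is the donor concentration. With no cells to transport phosphate, this is the passive permeability.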